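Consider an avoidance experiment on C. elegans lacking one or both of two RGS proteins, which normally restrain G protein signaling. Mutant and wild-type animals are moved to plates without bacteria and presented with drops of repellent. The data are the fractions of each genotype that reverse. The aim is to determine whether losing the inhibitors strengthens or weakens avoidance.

Suppose excessive signaling reduces sensory neuron output, while a modest excess enhances avoidance. If food deprivation gradually dampens signaling, a mutant will look first defective and then hypersensitive. Losing two inhibitors should postpone that transition. This account of the delay is unproven, but rgs-2 and rgs-3 singles switch for quinine near 30 minutes, and the double near 45 to 60. Other genes need their own measurements.

The responding fraction P therefore depends on genotype g, concentration c and time off food t. Because wild type also declines, the relevant effect is:

D(g, c, t) = P(g, c, t) − P(wild type, c, t).

Between two genotypes' transitions, their effects can point in opposite directions despite identical t. It follows that D must be traced over time.

Measure every genotype, wild type included, at 10, 30, 45 and 60 minutes using separate animals. Include buffer, a dilute dose where D can rise and a strong dose where it can fall. Plot D, test for a genotype-by-time interaction, and keep sampling while it rises.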